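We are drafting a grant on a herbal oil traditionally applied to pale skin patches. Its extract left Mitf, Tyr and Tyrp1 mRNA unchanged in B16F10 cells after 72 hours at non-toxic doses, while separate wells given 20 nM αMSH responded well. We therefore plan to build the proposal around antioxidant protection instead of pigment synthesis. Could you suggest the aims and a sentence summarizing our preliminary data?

Your change of direction rests on a possibility you have not excluded. Pigment cells in skin receive αMSH from keratinocytes, and your extract wells had no such input. An extract that heightens the response could therefore give exactly your data. For now, write: "The extract caused no induction alone, and potentiation remains untested."

Make resolving this your first aim.

1. Across 0.02 to 20 nM αMSH, identify the largest dose that leaves expression, tyrosinase activity and melanin at baseline. Start near 0.2 nM, since strong stimulation can conceal an effect.
2. Cross your extract series, including vehicle, with the presence or absence of that dose. Add both together, match solvent and retain your positive control.
3. After 72 hours, compare combinations with low-dose αMSH alone using 2^(−ΔΔCt), and test the interaction on ΔCt by two-way ANOVA.
4. Verify hits with tyrosinase and melanin assays under the same conditions.

HaCaT co-culture with mouse-specific primers offers a second, possibly less sensitive, model. Precedent is slim, so let your own result decide whether the later aims pursue pigmentation or antioxidants.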